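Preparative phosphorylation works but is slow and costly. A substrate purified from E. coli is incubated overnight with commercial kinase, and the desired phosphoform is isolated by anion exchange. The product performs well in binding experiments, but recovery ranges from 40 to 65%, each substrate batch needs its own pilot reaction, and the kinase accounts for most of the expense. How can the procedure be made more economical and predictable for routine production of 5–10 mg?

I would coexpress the kinase with the substrate in E. coli, which removes both the enzyme bill and the overnight reaction. Put the kinase on a compatible low-copy plasmid, induce overnight at 18°C with about 0.2 mM IPTG, and keep your anion exchange step. Test 50 mL first, confirming intact mass, sites and binding against your current product.

If that gives the wrong phosphoforms, there are three good alternatives:

1. Make the kinase yourself when you need control over the reaction. Freeze one large batch in single-use aliquots with 10% glycerol at −80°C. Some kinases need an activator or insect cell expression.
2. Use less commercial kinase if it is hard to express. Buy one bulk lot and titrate from 1:100 to 1:1,000 kinase to substrate by moles.
3. Encode phosphoserine by amber suppression if you need only one or two serine sites, accepting lower yields.

For predictable reactions in vitro, desalt every substrate batch into the same buffer and fix its concentration. Start with 50–100 µM substrate in 50 mM HEPES pH 7.5, 100 mM NaCl, 10 mM magnesium chloride, 2 mM neutralized ATP and 1 mM DTT at 25°C.

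Run one Phos-tag time course to locate your losses. Stalled conversion calls for staggered kinase additions or ATP regeneration, overphosphorylation for an earlier EDTA quench, and complete conversion with poor recovery for checking precipitation and column losses.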